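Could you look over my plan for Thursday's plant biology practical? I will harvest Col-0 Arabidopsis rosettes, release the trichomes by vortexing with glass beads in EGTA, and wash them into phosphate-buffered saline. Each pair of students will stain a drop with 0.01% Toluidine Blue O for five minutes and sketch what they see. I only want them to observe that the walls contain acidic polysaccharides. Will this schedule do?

Yes, keep the five minutes. A short stain misleads when trichomes have been released by gentle stirring. Those cells should get about an hour, probably because their undamaged walls admit the dye slowly. Yours will be vortexed with glass beads, and most trichomes prepared that way color within five minutes.

Have the students stain as planned, rinse briefly if the background is distracting, and mount in buffer. Under bright field, they can read pinkish purple walls as positive for acidic polysaccharides and note any faint or clear cells separately.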